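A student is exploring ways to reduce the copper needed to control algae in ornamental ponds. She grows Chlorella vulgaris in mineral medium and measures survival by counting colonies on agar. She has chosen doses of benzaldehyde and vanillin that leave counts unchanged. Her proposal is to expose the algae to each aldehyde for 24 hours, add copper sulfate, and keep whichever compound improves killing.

**1. Why might her proposal reject a useful compound?**

It tests only pretreatment, and an aldehyde's effect can change direction with timing. Methylglyoxal makes Mycobacterium tuberculosis more sensitive when added with copper, yet seems to protect when added first. Para-hydroxybenzaldehyde shows the opposite pattern. Evidence for the protection is only descriptive, and neither pattern can be assumed in algae.

**2. What should she set up instead?**

She should test each aldehyde both 24 hours before copper and together with copper, using the same starting culture. Both versions need several copper doses, plus untreated, aldehyde-only and copper-only controls held in medium equally long. Plating a wide dilution range keeps unexpectedly high or low survival countable.

**3. How does she decide what to keep?**

For every timing and dose, she subtracts log10(copper only / untreated) from log10(combination / aldehyde only). A negative difference shows sensitization, provided the aldehyde alone is harmless and copper alone leaves countable survivors. She keeps any compound that is repeatedly negative on either schedule and records which one. A positive difference shows protection under that schedule only.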